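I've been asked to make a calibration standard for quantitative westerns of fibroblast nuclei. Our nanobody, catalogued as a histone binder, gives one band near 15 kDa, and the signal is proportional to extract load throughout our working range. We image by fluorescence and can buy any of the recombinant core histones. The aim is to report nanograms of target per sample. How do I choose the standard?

Most people would worry about saturation, but the signal is already known to be linear over our loads.

What concerns me is using one pure component to represent something that exists in an assembly. Take away the surroundings that shape or position a protein, and its binding can fall although the protein itself is sound. Bcl-xL without its membrane anchor remains folded but can fail to inhibit a calcium channel, possibly because it is no longer held in place.

My standard would lack the partner histone that the extract supplies. If the nanobody needs that partner, I'd get a flat curve and blame the supplier, or a feeble one and overestimate every sample.

I can't take the single band as proof of a single-chain epitope. A nanobody can give that pattern and bind only H2A–H2B heterodimers, which probably form again as SDS washes out.

Before making any curve, I'll run extract beside each histone, both natural pairs (H2A–H2B and H3–H4), and all four, with 0.5–1 µg of each protein under our usual conditions. If one histone reacts as well alone as mixed, it is my standard. If only a pair reacts, I'll test whether soluble partner rescues each blotted subunit, confirm by ELISA on singles and complexes, and try the equimolar pair as the standard, checking that it dilutes in parallel with extract.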